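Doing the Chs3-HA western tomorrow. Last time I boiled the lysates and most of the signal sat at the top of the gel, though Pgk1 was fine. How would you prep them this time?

I'd skip the boil and warm the samples in SDS sample buffer at 37°C for 15 to 30 minutes. Chs3 has multiple membrane spans and tends to aggregate when boiled, while soluble Pgk1 doesn't, which fits your blot. Start from fresh cells or frozen pellets, since the old aggregates are unlikely to redissolve.

Harvest about 5 OD600 units of log phase cells, resuspend in cold 10% TCA and bead beat for five 1 minute bursts with rests on ice. Recover the lysate, spin for 10 minutes at full speed, wash the pellet twice with cold acetone and dry it only briefly, because overdried pellets barely dissolve. Resuspend thoroughly in 100 µL of sample buffer containing 5% SDS, 8 M urea and 50 to 100 mM fresh DTT. If it turns yellow, add 1 M Tris base a microlitre at a time until it is blue. Warm it, spin for 2 minutes at room temperature and load about 10 µL of supernatant.

If you'd rather keep your usual bead lysis, that should work too, provided it stays cold and includes protease inhibitors. Clear it at only 500 g before adding sample buffer, since a hard spin pellets much of the Chs3. TCA is the better choice if you've seen degradation.

Run a 7.5 or 8% gel and expect a band around 130 kDa or somewhat higher. Wet transfer at 100 V for 90 minutes in the cold, or 30 V overnight, with 10% methanol and about 0.02% SDS. Leave the stacking gel attached so you can see any remaining aggregate, and stop the run before Pgk1, at 45 kDa, reaches the bottom.

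It's worth splitting one lysate between 37°C, 55°C for 10 minutes and a boil, with an untagged strain alongside. That will settle the temperature in one blot. If signal still sticks at the top without boiling, dilute the sample twofold to fourfold in more urea buffer.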